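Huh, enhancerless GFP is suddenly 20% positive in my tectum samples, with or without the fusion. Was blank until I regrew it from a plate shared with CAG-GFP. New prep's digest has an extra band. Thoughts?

Your new prep is almost certainly contaminated with CAG-GFP, given the shared plate and extra band. Even a little would light up cells regardless of the fusion.

1. Digest it alongside CAG-GFP and any old prep to see whether the extra band matches.
2. Retransform from the original clean stock onto its own plate and pick single colonies. If none remains, retransform a very dilute sample of the mixture and screen several.
3. Verify by digest and whole-plasmid sequencing, adding a CAG-specific PCR to catch traces.
4. Confirm that it's dark in tectum, then make a glycerol stock.

Discard the bad prep and any mixes containing it, repeat the runs that relied on it, and check anything else picked from that plate.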